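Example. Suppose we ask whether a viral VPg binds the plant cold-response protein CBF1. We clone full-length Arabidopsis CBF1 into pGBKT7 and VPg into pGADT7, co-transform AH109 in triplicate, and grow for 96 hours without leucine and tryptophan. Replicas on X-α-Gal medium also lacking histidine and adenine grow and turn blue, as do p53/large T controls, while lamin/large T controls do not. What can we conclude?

If I imagine this interaction later proving false, what would the controls have missed? The p53 and lamin pairs show that the strain and media behave properly, but neither contains my bait. They can't tell me whether CBF1 switches on the reporters by itself.

That is very likely here. CBF1 is a transcriptional activator whose acidic C-terminal activation domain works in yeast. Cloning it full length into pGBKT7 joins that domain to the GAL4 DNA-binding domain, making a complete transcription factor. I would expect it to turn on HIS3, ADE2 and MEL1 without any prey. All three depend on the same bait being recruited to their promoters, so their agreement adds no reassurance, and triplicates would simply repeat the artefact.

I therefore can't conclude that VPg binds CBF1, or that it doesn't. I would test the CBF1 bait with empty pGADT7, expecting the same blue growth. Then I would swap the fusions, putting VPg in pGBKT7 and CBF1 in pGADT7, with both empty-vector controls. Alternatively, I could remove the activation domain, accepting that I might lose the binding site. I would confirm any partner-dependent signal by pull-down or co-immunoprecipitation.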